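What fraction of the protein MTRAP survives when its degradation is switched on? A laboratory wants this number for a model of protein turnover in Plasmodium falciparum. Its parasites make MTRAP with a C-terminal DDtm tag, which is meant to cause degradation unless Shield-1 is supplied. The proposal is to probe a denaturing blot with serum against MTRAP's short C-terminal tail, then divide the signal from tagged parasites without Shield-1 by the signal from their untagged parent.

That ratio would suggest nearly complete removal even if no protein were lost. On denaturing P. falciparum blots, the tail serum detects native MTRAP but fails to show the DDtm fusion, although other antibodies find it there.

To see what to measure, consider how a band arises. After background subtraction and loading correction, a signal in the linear range is S = k × A. Here A is the amount of protein, and k is the signal that the antibody gives per unit of that form of the protein.

The proposed ratio is therefore:

(k for fusion / k for native) × (fusion remaining / native amount).

It reports relative amounts only if the two values of k are equal. For the tail serum, k for the fusion is too small to give a band. It could be zero or merely low, and either way the ratio collapses regardless of the amount remaining.

Two requirements follow. The antibody must have a usable k for the fusion, and both samples must contain that same fusion so that k cancels.

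Meet the first by using an antibody to MTRAP's middle region or thrombospondin repeats. Run parental lysate beside lysate from tagged parasites kept in 2 μM Shield-1, and probe replicate blots with this antibody and the tail serum. The serum should show parental MTRAP. The other antibody should show a band unique to the tagged line, near native apparent mass plus tag mass. If it is missing, verify the antibody, then integration and expression. A native-sized band in tagged cells calls for a check for untagged protein or cleavage.

Meet the second by comparing stage-matched tagged cultures with and without Shield-1. Then:

Fraction remaining = S without Shield-1 / S with Shield-1.

Depletion is one minus this fraction. Dilute stabilised lysate to establish linearity and the smallest detectable fraction. Give the model this within-line ratio, measured with the antibody that binds away from the tag.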